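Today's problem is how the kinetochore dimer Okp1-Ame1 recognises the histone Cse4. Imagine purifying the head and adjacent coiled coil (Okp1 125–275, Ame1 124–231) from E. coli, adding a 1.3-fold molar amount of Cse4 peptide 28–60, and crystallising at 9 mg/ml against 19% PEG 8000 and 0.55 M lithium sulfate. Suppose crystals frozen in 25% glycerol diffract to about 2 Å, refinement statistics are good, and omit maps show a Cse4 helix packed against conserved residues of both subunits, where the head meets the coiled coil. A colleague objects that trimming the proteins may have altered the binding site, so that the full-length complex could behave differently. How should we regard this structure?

We should ask what trimming would have to do to mislead us. It could remove the site or unfold the domain that carries it, but then we would not expect an ordered peptide bound to a folded dimer. The omit maps show that peptide, and at about 2 Å we can normally recognise its side chains and establish its register.

Could trimming instead have created a false site? That would be most plausible if the peptide lay against a cut end or on a hydrophobic patch exposed by removing half a domain. Here we have kept both the head and the adjoining coiled coil, and the helix binds at their junction, with its surroundings retained. It also contacts conserved residues from both subunits, which we would expect of a functional site and would be a considerable coincidence for an accidental one. The missing regions might tune affinity or add contacts, but nothing here suggests that they would move this interface, and our colleague's objection gives us no specific reason to doubt it.

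We can therefore use the model to identify the buried Cse4 side chains and their partners, and to choose substitutions for studying what the contact does in cells. We should regard the structure as a sound picture of how Okp1-Ame1 recognises this part of Cse4: the peptide forms a helix that docks on a conserved surface built by both subunits, where the head meets the coiled coil.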